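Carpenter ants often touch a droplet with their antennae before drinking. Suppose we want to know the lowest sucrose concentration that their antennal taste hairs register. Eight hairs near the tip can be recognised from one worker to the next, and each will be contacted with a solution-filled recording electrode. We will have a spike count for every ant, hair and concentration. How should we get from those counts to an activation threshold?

The electrode delivers water and sugar together and records the spikes evoked by both. Write the mean count at position p and concentration c as

N(p,c) = S(p,c) + W(p,c),

where S is the sugar-evoked firing and W is the water-evoked firing that remains in that solution. A water blank measures W(p,0). Subtracting it gives

N(p,c) − N(p,0) = S(p,c) + [W(p,c) − W(p,0)].

We recover S only when the bracket is zero. Adding a position term to a model makes the same assumption of a constant background.

Taste hairs can break that assumption. On the galea of commercial Bombus terrestris audax workers, A-type sensilla 4–6 fire more to water than sensilla 1–3, and lactose, xylose and mannose above about 10 mM shut that firing down. In practice, sorting does not separate it from the main sugar neuron's spikes, so W cannot simply be counted apart. Its behaviour in sucrose is unsettled. A water-sensitive neuron would probably be inhibited as osmolarity rises, whereas a sugar neuron that itself fires to water might keep its background.

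However, suppression can remove no more than W(p,0). Choosing positions where W(p,0) is small therefore limits this error under either explanation. For ant antennae, we can assume neither equal backgrounds nor the bumblebee's arrangement, which leads to these steps.

1. Apply demineralised water to all eight hairs in a few ants. Retain the quiet positions, which means all eight if they are similarly quiet.
2. At those positions in every ant, present water and a sucrose series including 10, 100 and 1,000 mM. Use 2 s contacts separated by at least 3 min.
3. Band-pass filter at 300–2500 Hz and count from 0.1 to 1.1 s after the contact artefact.
4. Fit a mixed model with ant as a random effect. Keep water as a stimulus, since a small W need not be zero.
5. Report the lowest concentration at which the retained hairs significantly exceed their water response (post hoc p<0.05).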